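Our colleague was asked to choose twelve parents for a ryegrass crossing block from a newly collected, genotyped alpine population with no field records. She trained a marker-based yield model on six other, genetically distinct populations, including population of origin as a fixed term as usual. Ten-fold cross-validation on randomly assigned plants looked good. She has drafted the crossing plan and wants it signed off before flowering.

The crossing plan should wait for a refit, because its genetic gain depends on the order of plants within the alpine population. A fixed population term usually makes that order less accurate when the target is absent from training. The likely reason is that differences among populations help estimate effects of alleles that also vary among the candidates, and the term absorbs those differences. Substituting fixed principal components is risky too, since they occasionally cause much larger losses.

Her random folds cannot settle this, as they never require prediction into an unfamiliar population.

She should remove field design effects while retaining population differences, then fit GBLUP as yield = intercept + genomic value + error. The genomic relationship matrix must include the alpine plants. The twelve highest genomic values identify the provisional parents.

Reports on this are not unanimous, so she should also hold out each of the six populations whole, scoring every specification by its correlation with yield inside that population. Unless a correction wins consistently, with no severe loss, the intercept-only list should determine the crosses.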